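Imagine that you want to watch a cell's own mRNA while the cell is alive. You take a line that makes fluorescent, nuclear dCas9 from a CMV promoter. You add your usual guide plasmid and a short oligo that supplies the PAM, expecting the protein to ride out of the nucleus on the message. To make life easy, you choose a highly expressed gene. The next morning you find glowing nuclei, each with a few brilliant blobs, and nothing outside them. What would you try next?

Most people say a different target sequence. But think about what you have asked the cell to manufacture. The probe has two parts, protein and guide, and you can see only the protein. CMV turns out lots of it, while your usual plasmid has just one U6 cassette making its partner. Those blobs are nucleoli, where dCas9 gathers when it is empty. Choosing an abundant message doesn't help if hardly any protein is equipped to find it.

So make more guide. Line up three to six cassettes on the same plasmid. The spacer can be identical throughout, but give every copy its own promoter, scaffold and terminator. Then, if you can, make less protein, because the excess leaks out as haze. Switch to Tet-On and find a doxycycline dose that lights only the nucleus when guide is absent. Keep the oligo in your transfection.

Is six a magic number? No, the evidence covers few transcripts, mostly in one cell line. Run one, three and six side by side, with matching non-targeting plasmids, and watch for fluorescence shifting outward.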